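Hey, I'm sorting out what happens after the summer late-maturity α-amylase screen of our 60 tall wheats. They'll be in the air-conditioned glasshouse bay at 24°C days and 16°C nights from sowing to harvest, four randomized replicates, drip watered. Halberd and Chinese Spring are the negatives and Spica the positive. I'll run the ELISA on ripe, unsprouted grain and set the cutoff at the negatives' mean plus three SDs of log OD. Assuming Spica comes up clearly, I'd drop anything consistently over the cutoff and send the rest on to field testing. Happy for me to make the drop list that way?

My first question is whether you need a cool shock, since the familiar screen uses one during grain filling. That treatment matters mainly for semidwarfs, whose reduced gibberellin sensitivity dampens the trait. Your lines are tall, and susceptible talls such as Spica can express it without a shock. Summer heat could still suppress expression, but a bay held at 24°C and 16°C should avoid that, and a clear Spica result will confirm it.

Could the screen condemn good lines instead? Sprouting also produces high-pI α-amylase, but drip watering keeps the heads dry and you're testing unsprouted grain. Enzyme retained in green pericarp is a small concern with ripe grain and the usual isoform-specific ELISA. Tall lines could look unfairly bad against semidwarf negatives, but Halberd and Chinese Spring are tall too. Differences in flowering date should also matter little when every line fills its grain at the same temperatures.

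That leaves the cutoff. Two negatives in four replicates give only a rough standard deviation, but requiring a line to exceed it consistently makes a chance rejection unlikely. Some lines that need a stronger cold trigger may pass, but those go on to field testing, so you aren't declaring them free of the defect.

Yes, provided Spica comes up clearly, I'm happy for you to make the drop list that way, and fairly confident it will remove real expressers.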